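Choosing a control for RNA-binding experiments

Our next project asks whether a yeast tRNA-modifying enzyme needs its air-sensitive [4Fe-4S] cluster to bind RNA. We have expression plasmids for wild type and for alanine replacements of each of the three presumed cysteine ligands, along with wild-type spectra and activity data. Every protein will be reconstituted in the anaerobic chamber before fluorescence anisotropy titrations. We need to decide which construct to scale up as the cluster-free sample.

Make the triple alanine variant your candidate, and validate it before scaling up. A single variant can emerge from reconstitution with nearly full cluster absorbance and roughly two-thirds of its activity. If it then bound RNA normally, you could wrongly conclude that binding needs no cluster.

1. Add the three doubles and the triple to the existing constructs. Progressive loss across the series supports the ligand assignment on which the control depends.
2. Purify them alongside wild type with equal time in air, and scan at once. Estimate occupancy as (variant A410/A280)/(wild-type A410/A280). This exposes weakened binding, but a pale sample at this stage is not yet a valid control.
3. Reconstitute everything as you will for the titrations, desalt, and rescan at equal concentrations. This is the deciding comparison, because excess iron and sulfide can probably refill a damaged site. The control must lack cluster when it meets the RNA.
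4. Measure iron and sulfide, and use EPR to check cluster type. Residual color in the triple may be nonspecific, and absorbance cannot settle that.
5. Assay equal protein amounts within the linear range for enzyme and time, and plot them together. Replicate enough to detect a 30% drop, since singles may differ only modestly. Raise loading only when a pilot signal is weak.
6. Replace any nearby cysteine alone and with its neighboring ligand. A steep further loss suggests a substitute ligand.
7. Check the folding of the doubles and triple. An unfolded control could fail to bind RNA and falsely suggest cluster dependence.
8. Scale up the triple if it is folded, essentially inactive and without detectable cluster after reconstitution.

How often single variants recover is poorly known, and many iron-sulfur enzymes do not tolerate them. Steps 3 and 5 will tell you about ours, though not about its function in yeast.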